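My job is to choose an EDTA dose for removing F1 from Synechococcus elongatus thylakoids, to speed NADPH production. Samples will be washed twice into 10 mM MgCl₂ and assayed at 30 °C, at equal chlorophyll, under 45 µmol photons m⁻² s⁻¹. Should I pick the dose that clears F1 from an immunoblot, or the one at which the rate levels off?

Leftover EDTA is the obvious concern, but two magnesium washes deal with that.

What bothers me is using overall activity to track the removal of one part. A treatment that dislodges one surface component tends to dislodge others, and the activity reflects every loss. Splitting ribosomes with EDTA, for instance, also frees some of their own proteins, which then look as though they never belonged.

Our exposed bystanders are the phycobilisomes, the light-harvesting antennae. They contain no chlorophyll, so matching chlorophyll would conceal their loss, and I could mistake a flattening rate for complete uncoupling.

In Synechocystis, EDTA does remove them with F1. The dim-light gain stalls near 35%, although thorough stripping followed by antenna replacement roughly doubles the rate. For our species that's only a suspicion, so I'll go by the blot and probe for phycobiliproteins too. I'll include 10 mM EDTA, incubate stripped and control membranes with purified phycobilisomes for 20 minutes in darkness, and pellet them before assaying. If antenna loss is capping the rate, the restored, stripped membranes should approach restored controls uncoupled with 5 µM FCCP.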